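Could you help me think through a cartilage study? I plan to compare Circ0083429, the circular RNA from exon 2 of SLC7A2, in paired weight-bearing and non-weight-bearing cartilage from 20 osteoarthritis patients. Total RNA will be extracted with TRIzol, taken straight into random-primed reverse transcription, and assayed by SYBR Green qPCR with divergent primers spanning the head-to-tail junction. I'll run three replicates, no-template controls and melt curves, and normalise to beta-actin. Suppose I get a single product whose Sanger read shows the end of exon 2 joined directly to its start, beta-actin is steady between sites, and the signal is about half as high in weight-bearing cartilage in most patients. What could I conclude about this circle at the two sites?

Since your RNA goes into reverse transcription without DNase, carried-over genomic DNA is the first thing to consider. On an ordinary genomic template, divergent primers point away from each other and give no product. A tandem duplication could bring them face to face, but the product would normally contain intronic sequence between the exon copies. Your read shows an exact join at the exon boundaries, which is the signature of splicing. DNA would need to carry that precise join in most of your patients, and the paired sites share a genome anyway, so I would dismiss this explanation.

A linear RNA could carry the same junction through trans-splicing, or template switching could create it during reverse transcription. Either would have to supply much of the signal and differ consistently between sites. That is unlikely for a single, reproducible product joined exactly at the splice sites. RNase R resistance in a few samples would be the formal confirmation of circularity.

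The sites also differ in cell number, matrix and damage, so extraction yield and inhibitor carryover might not cancel. To explain your result, these would have to cost the circle about one full cycle more than beta-actin, consistently at one site. Steady beta-actin argues against a large difference in input or inhibition, and any extra copies made by reverse transcriptase running around the circle should scale both sites alike.

You could conclude that the exon 2 back-splice product is present and that Circ0083429 is roughly half as abundant, relative to beta-actin, in weight-bearing as in paired non-weight-bearing cartilage from these patients. This is a difference between sites, and it doesn't separate loading from local disease severity or show that the circle causes damage. Measuring linear SLC7A2 would tell you whether the fall is specific to the circle or follows its host gene.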